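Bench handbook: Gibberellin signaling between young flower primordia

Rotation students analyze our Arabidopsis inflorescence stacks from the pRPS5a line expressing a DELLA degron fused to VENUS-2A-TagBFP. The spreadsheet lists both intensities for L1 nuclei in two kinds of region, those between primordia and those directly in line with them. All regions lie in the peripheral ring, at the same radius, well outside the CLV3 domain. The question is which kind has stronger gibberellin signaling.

1. Note the sampled positions. This cassette's ratio dips at the meristem center even without a degron, so comparisons involving stem cells need a nondegradable baseline. These regions are all peripheral, where the baseline is nearly even, so proceed without correction.
2. Calculate VENUS/TagBFP per nucleus, because the reference accounts for differences in production.
3. Average each kind of region within each plant, and compare the paired values, because plants are the independent replicates.
4. Read the lower ratio as stronger signaling, because gibberellin promotes degradation of the VENUS fusion.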